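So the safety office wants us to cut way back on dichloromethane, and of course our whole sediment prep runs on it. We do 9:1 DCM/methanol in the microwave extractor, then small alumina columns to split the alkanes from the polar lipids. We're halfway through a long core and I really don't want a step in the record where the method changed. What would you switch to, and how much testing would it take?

I'd try 3:1 ethyl acetate/methanol for extraction, then hexane or heptane for the alkanes and 1:1 ethyl acetate/methanol for the polars. Allow three to four weeks.

1. Test the columns first on split extracts, checking recovery and blanks.
2. Extract a homogenised sediment five times by each method, checking microwave limits and re-extracting residues. Watch for transesterification if you measure alcohols or acids.
3. Run 15 to 20 paired horizons spanning your lithologies and proxy range.
4. Switch if differences fall within your usual reproducibility, with no consistent offset or trend, and keep pairing every tenth sample.

If there is an offset, ask to finish this core with scaled-down DCM volumes. That is the safest option for the record anyway, so raise it with the safety office now.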